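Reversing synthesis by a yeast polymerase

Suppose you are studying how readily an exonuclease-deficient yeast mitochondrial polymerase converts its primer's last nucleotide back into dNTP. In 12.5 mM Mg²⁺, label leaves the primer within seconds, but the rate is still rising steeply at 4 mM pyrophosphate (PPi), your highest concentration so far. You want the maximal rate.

Keep going, even though Mg-PPi solubility ends near 5 mM. Precipitation takes about 30 seconds, so a fast reaction finishes first. Having confirmed that PPi needs metal to bind, add it to magnesium-free enzyme–DNA, start with Mg²⁺, and collect several half-lives before turbidity appears. Fit k = kmax[PPi]/(Kd,app + [PPi]) out to about twice Kd,app. Leave the rates unscaled, since calculated metal occupancy exaggerates slowing when nucleotide release is limiting. The evidence comes from T7 polymerase alone, so retest with extra Mg²⁺ if early rates drop or PPi exceeds total Mg²⁺.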